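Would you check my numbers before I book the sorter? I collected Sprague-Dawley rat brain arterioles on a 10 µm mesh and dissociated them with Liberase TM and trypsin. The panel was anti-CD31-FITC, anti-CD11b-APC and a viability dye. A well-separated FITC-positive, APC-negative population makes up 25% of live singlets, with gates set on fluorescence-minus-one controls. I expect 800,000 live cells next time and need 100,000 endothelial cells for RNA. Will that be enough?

Yes, provided you recover at least half of them. Identity becomes a concern in these digests when Griffonia simplicifolia lectin is used to define endothelium, because it can label rat arteriolar smooth muscle instead. Labs differ on that, and anyone using the lectin should check it against CD31. Your FITC signal comes from a CD31 antibody, with myeloid cells excluded, so you can read the population as endothelial in the ordinary way.

The available number is 800,000 × 0.25, or 200,000 cells. Multiply that by your facility's usual recovery, including staining and washing losses, to predict the yield. At 50% recovery you would just reach 100,000, so bring more material if your recovery tends to be near or below that.

On the day, exclude debris, doublets and dead cells, then collect the CD31-positive, CD11b-negative gate using the same controls. Keep the suspension cold, filter it just before loading and rerun a small sorted sample to check purity. Go ahead and make the booking.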